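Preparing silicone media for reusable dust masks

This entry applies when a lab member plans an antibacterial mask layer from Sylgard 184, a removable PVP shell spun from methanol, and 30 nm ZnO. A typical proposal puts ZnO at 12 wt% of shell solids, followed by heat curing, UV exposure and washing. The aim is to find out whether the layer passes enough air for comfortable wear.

1. Omit ZnO from the shell. Loaded shells look normal, but lose much of their ZnO and leave almost airtight films, most likely through constricted or blocked pores. The ZnO might impede curing so that cores merge during washing, or it might instead make cured fibers adhere under UV.

2. Collect at 100 °C, continue at that temperature for 24 hours, and wash with three 5 mL portions of ethanol. This sets and uncovers the silicone.

3. Soak a 6 cm mat in 9.1 mL of 0.108 mg/mL ZnO in isopropanol, irradiating for two hours at 365 nm and 5 mW/cm². Attachment at this stage improves retention and largely spares airflow in most mats.

4. Stay at this nominal 4 wt%, which kills bacteria under UV. Around 14 wt% more than halves tensile strength, and 22 wt% upward aggregates.

5. Measure fully washed mats with several particle-free controls, because baseline airflow ranges widely.

6. Compare the results with the commercial-mask range of 80–180 L/(m²·s) at 100 Pa. Send mats that reach it on to separate filtration and antibacterial tests.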